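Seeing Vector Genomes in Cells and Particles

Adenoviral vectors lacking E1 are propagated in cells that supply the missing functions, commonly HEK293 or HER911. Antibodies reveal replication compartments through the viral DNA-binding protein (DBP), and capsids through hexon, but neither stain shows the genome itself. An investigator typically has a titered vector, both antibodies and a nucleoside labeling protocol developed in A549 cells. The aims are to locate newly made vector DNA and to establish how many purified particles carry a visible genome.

The detail that matters is the change of cell line. Although 5-ethynyl-2′-deoxycytidine (EdC) labels adenoviral DNA at 2.5 µM in A549 cells, it gives no useful labeling in HEK293 or HER911. Replication continues, so the harvest can look normal while presumably carrying almost no label. Neither stronger click conditions nor capsid opening will help. The cause is unsettled and has not been shown to be E1, so other lines need their own test.

Use 5-vinyl-2′-deoxyuridine (VdU) together with acridine orange–6-methyl-tetrazine (AO-6MT). Ordinary tetrazine dyes can leave VdU undetected, whereas AO-6MT intercalates into DNA and reacts much faster. No copper is required.

1. Begin with coverslips of the actual producer line. Titrate VdU up to 50 µM, and check infectious yield against unlabeled cultures.
2. To image replication, supply 50 µM VdU from 16 to 20 hours after infection.
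3. Fix in 3% paraformaldehyde for 15 minutes, quench in 25 mM ammonium chloride for 10 minutes, and permeabilize in 0.5% Triton X-100 for 5 minutes.
4. Immunostain DBP with a red or far-red secondary. Avoid GFP or measure its contribution, because it overlaps with acridine orange.
5. Incubate in fresh 50 µM AO-6MT in PBS for 4 hours at 37°C.
6. Confirm that signal coincides with DBP and exceeds that in infected, probed cells without VdU. Dark compartments beside a working positive control suggest failed incorporation.
7. To label particles, add VdU at 4 hours and leave it until harvest, since late-replicated DNA is preferentially packaged.
8. Attach purified particles to polylysine coverslips, fix and quench. Immunostain hexon in red or far-red, and apply AO-6MT as above. Heat opening is unnecessary.
9. Set a threshold using identically stained unlabeled particles. The labeled fraction is the number of click-positive hexon spots divided by all hexon spots.

Study dynamics through fixed time points, because prolonged AO-6MT exposure stalls replication in living VdU-labeled cells.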